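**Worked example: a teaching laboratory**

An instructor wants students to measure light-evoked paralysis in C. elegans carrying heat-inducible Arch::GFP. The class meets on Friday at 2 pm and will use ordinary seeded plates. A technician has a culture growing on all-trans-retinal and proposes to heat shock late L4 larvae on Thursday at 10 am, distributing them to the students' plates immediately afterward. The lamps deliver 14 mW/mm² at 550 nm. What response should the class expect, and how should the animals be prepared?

Arch responds to light only if retinal was available while the protein was present. After heat shock, activity builds over roughly 12 hours, but a worm's unbound retinal apparently falls too low within about 6 hours off supplemented food. Under the technician's proposal, the class should therefore see green fluorescent animals that hardly ever stop.

The remedy is to distribute the worms a day later. After 30 minutes at 37°C on Thursday, return them to darkness at 20°C on bacteria containing 500 µM retinal. Move them to the students' plates on Friday at 10 am. By then the Arch is loaded and should remain usable for at least another day, so most animals should stop under these lamps.

If the worms have already spent the night on ordinary food, put them on retinal at 10 am on Friday. Loading takes about 3 hours and will finish before class.

Because these intervals are not firmly established, rehearse once, comparing the class schedule with uninterrupted feeding and with no retinal at all.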